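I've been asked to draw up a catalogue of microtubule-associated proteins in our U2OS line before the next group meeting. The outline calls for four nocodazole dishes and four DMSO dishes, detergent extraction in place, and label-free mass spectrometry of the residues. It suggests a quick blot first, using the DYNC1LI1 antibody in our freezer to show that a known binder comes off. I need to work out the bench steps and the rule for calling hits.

The control has to change first. In extracted U2OS cells, nocodazole brings tubulin down but pushes dynein, dynactin, BICD2 and LIS1 up. That blot could make a good preparation look like a failure, and normalising to dynein would skew everything else. A catalogue based only on loss would also omit all four.

DYNC1LI1 moves to the nuclear envelope after the drug and stays through extraction. That probably explains the group's gain, although the share at kinetochores, the cortex or stalled cargo is unsettled.

I'll use this procedure, which is workable but hasn't been shown to be the best.

1. I'll titrate nocodazole around 6 µM for one hour against DMSO, expecting a few microtubules to survive.
2. I'll extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol.
3. I'll dissolve the residues in 8 M urea and blot equal cell equivalents, with a histone for loading. Tubulin and EML4 must fall. Otherwise I'll re-titrate and check the extraction before submitting samples.
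4. I'll rank the mass spectrometry results by depletion, expecting most proteins to change little. Anything that rises stays on a follow-up list, as do suspected binders that hold level.
5. I'll image candidates from both lists with and without nocodazole, before and after extraction. This deserves the most time, because abundance can't tell me which structure retains a protein.
6. To locate any dynein gain, I'll quantify DYNC1LI1 on extracted coverslips from both treatments, including mitotic cells. Gain mainly at nuclear rims would support envelope recruitment, while gain mainly elsewhere would support other sites.

My rule will be to accept proteins that fall with tubulin and appear on microtubules, and to strike off no suspected binder until I've seen its images.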